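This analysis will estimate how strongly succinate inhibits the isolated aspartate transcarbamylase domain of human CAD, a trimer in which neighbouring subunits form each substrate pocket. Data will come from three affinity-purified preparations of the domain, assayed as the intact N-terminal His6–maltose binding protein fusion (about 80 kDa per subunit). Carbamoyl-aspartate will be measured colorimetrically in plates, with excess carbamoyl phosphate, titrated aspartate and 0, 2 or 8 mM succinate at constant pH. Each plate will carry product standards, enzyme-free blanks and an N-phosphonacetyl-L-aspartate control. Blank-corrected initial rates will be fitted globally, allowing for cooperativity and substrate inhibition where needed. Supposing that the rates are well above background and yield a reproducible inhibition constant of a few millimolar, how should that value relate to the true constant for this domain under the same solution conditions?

Let's start with the protein and follow the reaction through to the colour. We purify a fusion in which every subunit carries maltose binding protein, and we need three subunits to meet to form the pockets. Could the tag obstruct assembly or distort those pockets? It is monomeric and normally sits outside a folded partner on a linker. If some protein misfolds, stays unassembled or is lost during purification, we lose maximal rate, but the inhibition constant comes from the active trimers. To shift it severalfold, the tag would have to change succinate binding by roughly a kilocalorie per mole while leaving catalysis working. That is possible, but nothing here points to it.

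Next we follow the substrates. Carbamoyl phosphate binds first and prepares the site for aspartate, or for succinate, which lacks the amino group and cannot react. Carbamoyl phosphate also decays to cyanate, which can carbamylate aspartate without enzyme. With an excess of substrate and short incubations, we keep the enzyme saturated, and our blanks remove the chemical background. Succinate is not consumed, and at millimolar levels the amount bound to protein is negligible.

Finally, could carbamoyl-aspartate vanish before we read it? In full-length CAD it would pass to dihydroorotase, but we have left that domain behind, and affinity purification should leave little host activity. Succinate has no ureido group to generate colour. The standards convert absorbance to product, and any constant fractional loss would rescale the rates without moving the inhibition constant.

So we should expect our few-millimolar value to approximate the domain's true constant under these conditions, within fitting error and with no particular bias upward or downward. Because we titrate aspartate and fit the competition globally, it describes succinate binding to the carbamoyl phosphate-loaded enzyme, rather than a half-inhibitory concentration tied to one aspartate level.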